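## Cytokines can reverse a growth comparison

In iPSC-derived blood progenitors, the growth effect of heterozygous KRAS(G13C) depends on the cytokines. In SCF plus FLT3L, mutants cycle more and die less than isogenic wild type. With IL-3 present, they yield fewer cells than wild type, so testing only a standard rich cocktail misses their advantage.

Inferring better survival from BCL-xL is also unsafe. Although it opposes apoptosis, surviving mutants express more of it even in rich medium, where the population has no survival advantage.

## What to do

Sort Lin−CD34+CD43+ cells on differentiation day 14 and plate 4,000 per well in 48-well plates. Compare genotypes in SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3. Starting doses, borrowed from primary cell culture, are 50 ng/ml each for SCF, TPO and FLT3L, and 10 ng/ml for IL-3.

After seven days, count viable cells by flow cytometry with counting beads. Measure cycling with EdU and a DNA stain, and death by sub-G0/G1 fraction and Annexin V/7-AAD. Run at least three independent experiments.

Lean medium gives poorer viability and more variable assays. For drug screening, a workable approach is to use all four cytokines and normalize each genotype's day-seven ATP signal to its own vehicle control.

## Possible explanations

SCF, FLT3L and IL-3 signal partly through RAS. Mutant KRAS may compensate for weak stimulation but, with IL-3, dysregulate signaling enough to cause arrest or death. Alternatively, the sorted mutant population may contain fewer progenitors that expand strongly in IL-3. Comparing media reveals the reversal either way.

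## Check your cells

Results differ between labs, so check your own isogenic pair by comparing day-seven viable counts in SCF plus FLT3L, with and without IL-3, across independent differentiations. If the ranking does not flip, use the direction you measured and limit your claim to those conditions.

## Where it applies

The reversal is established for seven-day StemSpan-ACF cultures of iPSC-derived progenitors in one donor background. Primary marrow mutants can keep pace with wild type in all four cytokines, though that rests on a single sample cultured differently. Other RAS alleles, dependence on IL-3 dose, primary cells in lean medium, longer cultures and behavior in vivo are untested, so assume neither direction there.

By default, compare genotypes in both lean and IL-3-containing media, measure cell number, cycling and death directly, and report each condition separately.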